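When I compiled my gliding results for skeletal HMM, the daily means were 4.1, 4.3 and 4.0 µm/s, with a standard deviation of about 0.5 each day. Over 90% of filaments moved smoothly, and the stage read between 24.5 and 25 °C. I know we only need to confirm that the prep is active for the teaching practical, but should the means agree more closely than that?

No, that is very good agreement. Your means all lie within about 4% of their average, and differences of 10% between days are common in gliding assays. Small changes in temperature, HMM surface density and buffers easily account for your spread. The standard deviation of 0.5 µm/s describes variation among filaments and is normal too.

A speed of about 4.1 µm/s is reasonable for skeletal HMM at 25 °C, and over 90% smooth movement shows that few dead heads are dragging on the actin. The prep is active and ready for the practical.

Keep the same protocol, and tell the students to expect roughly 3 to 5 µm/s, with slower movement if the teaching room is cool.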